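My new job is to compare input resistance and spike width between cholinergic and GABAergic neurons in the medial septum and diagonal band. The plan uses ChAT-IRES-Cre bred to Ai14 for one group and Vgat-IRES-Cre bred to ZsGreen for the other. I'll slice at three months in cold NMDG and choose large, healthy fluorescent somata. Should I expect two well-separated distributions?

Both groups are defined by something that could have happened at any time since the embryo. A label with that long a memory gathers up former expressers along with current ones, so two supposedly exclusive categories can share members.

Reasoning alone won't tell me which line is affected. As it happens, ChAT crosses in the basal forebrain usually label cholinergic cells almost exclusively, doing about as well as adult virus. The Vgat cross, however, can label most cholinergic cells too. Those cells are large, so my selection could favor them. I should expect possible overlap, with broad spikes in the green group making the two types seem more alike than they are.

Since this varies among labs and mice, I'll stain both lines for ChAT. I'll look for at least 95% of red cells to be positive and discard animals with obvious ectopic label. For the GABAergic group, I'll give reporter-free Vgat-Cre mice about 30 nl of DIO-mCherry AAV at eight weeks, confirm specificity by Vgat in situ hybridization, and record four weeks after injection.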